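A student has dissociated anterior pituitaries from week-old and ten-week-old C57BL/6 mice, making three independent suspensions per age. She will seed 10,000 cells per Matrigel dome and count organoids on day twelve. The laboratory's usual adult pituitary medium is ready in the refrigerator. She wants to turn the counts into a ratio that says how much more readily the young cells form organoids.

Write count = N × p × m, where N is cells seeded, p the capable fraction, and m the share of those that the medium lets grow. Equal seeding gives:

Count ratio = (p_pup ÷ p_adult) × (m_pup ÷ m_adult).

Factor-rich adult medium makes m_pup small, cancelling much of the neonatal advantage. Therefore, split every suspension between that medium and supplemented base with only RSPO1, EGF, SB202190 and cholera toxin added. Take the main ratio from the latter. Evidence is limited, so verify that pup counts rise while adult counts hold, since a shrinking denominator also raises the ratio.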